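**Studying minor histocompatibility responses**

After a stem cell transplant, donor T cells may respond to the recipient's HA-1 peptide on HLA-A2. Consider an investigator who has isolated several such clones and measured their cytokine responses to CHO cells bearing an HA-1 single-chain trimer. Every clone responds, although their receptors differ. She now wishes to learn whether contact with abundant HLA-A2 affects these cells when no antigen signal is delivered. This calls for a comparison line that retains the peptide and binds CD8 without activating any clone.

The choice of substitution matters most. If only one construct can be made, it should carry glutamate in place of valine at residue 152 of the mature heavy chain (V152E). This α2-helix change can abolish activation through unrelated receptors without sacrificing surface expression.

Selecting a published hotspot such as K66A is less dependable. A contact that is essential with one peptide may be dispensable with another, and T cells need very little functional ligand to respond. Moreover, K66A can depress trimer expression even though the peptide is covalently attached. The comparison would then be spoiled by both leftover signalling and unequal density. D227K/T228A is also unsuitable, as it removes CD8 binding and regains activity beside nonstimulatory HLA-A2.

The line is prepared in four stages.

1. **Construct the candidates.** Place V152E, and any other affordable helix substitutions, in separate HA-1 trimers. The cognate peptide is necessary for any loss of recognition to be visible.
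2. **Screen every T cell clone.** Incubate each with transient transfectants for roughly three hours. Require CD107a, IFN-γ and TNF all to match the response to untransfected CHO cells.
3. **Confirm at high density.** Retest with stable lines sorted for strong HLA-A2 expression equal to wild type. Should a TCR-like antibody be used to verify display, control for its cross-reactivity with an irrelevant-peptide trimer.
4. **Verify coreceptor function.** Coexpress a nonstimulatory trimer bearing the mutation with a low level of wild-type HA-1 trimer. The response should exceed that to the low level alone.

That last property means V152E complexes cannot be treated as inert when agonist shares the cell. Experience with the mutation is also confined to very few specificities, using HLA-A2 trimers in CHO cells, so success with one clone or allele does not vouch for another. The assay establishes functional silence without measuring binding, and the peptide may sit differently beside the altered residue.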